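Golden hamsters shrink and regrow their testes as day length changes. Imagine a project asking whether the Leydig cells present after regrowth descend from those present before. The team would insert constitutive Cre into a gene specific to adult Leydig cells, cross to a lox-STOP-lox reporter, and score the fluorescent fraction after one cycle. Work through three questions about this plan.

**1. Would uniformly fluorescent Leydig cells prove descent from the original adult population?**

No. Replacement cells could have inherited an excised reporter from the embryo. In mice, constitutive Cre can label the whole body despite a cell-specific direct reporter at the same locus. Assume hamsters carry that risk too.

**2. What should be examined before the allele is built?**

Examine expression at every stage from oocyte through implantation and early post-implantation. A gene that is silent in blastocysts can fire soon afterward. Wherever transcripts appear in this window, plan for broad recombination. The first alternative to try is CreERT2 induced in adults, which also suits a question about cells present at one particular time.

**3. What must precede the day-length experiment, even with a clean embryo profile?**

The first reporter litter must be surveyed, because transcript data miss leaky alleles. Here, cross heterozygous CreERT2 animals to the reporter and compare testis and unrelated organs among induced, uninduced and Cre-negative offspring. Shorten the days once labeling is induction-dependent and confined to marker-confirmed Leydig cells.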